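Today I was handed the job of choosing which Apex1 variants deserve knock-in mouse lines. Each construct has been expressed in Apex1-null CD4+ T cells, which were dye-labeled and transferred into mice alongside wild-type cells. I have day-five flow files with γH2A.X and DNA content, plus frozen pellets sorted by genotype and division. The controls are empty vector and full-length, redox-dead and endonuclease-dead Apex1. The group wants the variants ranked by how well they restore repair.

Most people would begin by awarding first place to the lowest γH2A.X. If I do that, empty vector may win. Normal cycling T cells give a strong signal from replication and repair activity. Null cells give less, even while filling with abasic sites and dying, probably through some mix of lost incision, poor cycling and selective death. Successful rescue should therefore push staining up.

I will base the ranking on the pellets and the dye profiles. I need aldehyde-reactive probe measurements of abasic sites, particularly after the second division, and I will favor variants that clear lesions and restore proliferation. Full-length and redox-dead should pass, while endonuclease-dead should resemble empty vector. I will request annexin V and cleaved caspase-3 staining for the finalists.

As supporting evidence, I will divide each variant's γH2A.X intensity by that of wild-type cells in the same host, then repeat at matched division and DNA content. Not every lab sees the drop, so my first check is whether our empty-vector ratio really sits below one.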